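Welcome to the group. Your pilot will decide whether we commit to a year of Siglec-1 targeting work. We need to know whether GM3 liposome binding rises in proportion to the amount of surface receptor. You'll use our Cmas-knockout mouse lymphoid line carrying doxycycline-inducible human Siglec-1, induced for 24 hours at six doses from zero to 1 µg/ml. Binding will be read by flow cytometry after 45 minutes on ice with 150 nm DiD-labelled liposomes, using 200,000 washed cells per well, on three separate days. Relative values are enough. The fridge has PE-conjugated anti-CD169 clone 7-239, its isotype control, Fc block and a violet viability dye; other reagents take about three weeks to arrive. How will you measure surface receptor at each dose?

The obvious choice is the PE antibody, since 7-239 recognizes human Siglec-1 and staining intact cells reports the surface pool. Doxycycline dose cannot substitute, because induction is rarely linear.

I am tempted to add antibody and liposomes together and get both values from each cell. But 7-239 is also a blocking antibody that inhibits Siglec-1 binding to sialylated ligands. Added first, it could suppress liposome binding. Added afterwards, it could displace liposomes or be excluded by them. Either could bend the very relationship I am testing. Separate wells remove that risk, and six paired population values can answer the question without a three-week wait for another reagent.

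Does anything else distort the measurement? The Cmas knockout removes the cells' own sialylated ligands, which reduces masking and should leave a protein epitope intact. Fc block targets Fc receptors, and I can use it identically in both sets. Doxycycline fluoresces weakly under violet excitation, but the cells are washed and I am reading receptor in PE. Bivalent antibody could drive internalization, but ice suppresses that. Too little antibody, however, would flatten the top of the receptor scale and could make proportional binding look cooperative.

I will therefore split each induced culture into sister wells of 200,000 cells, one for liposomes and one for PE 7-239, with a matching isotype well. All get Fc block, viability dye and 45 minutes on ice. Relative receptor will be the mean PE signal of live single cells minus the isotype signal, compared with mean DiD binding from the same culture on each of the three days. Means preserve proportionality even if induction is uneven among cells. Beforehand, I will titrate the antibody on fully induced cells to establish a saturating concentration. I am confident this will give the relative values we need from what is in the fridge.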